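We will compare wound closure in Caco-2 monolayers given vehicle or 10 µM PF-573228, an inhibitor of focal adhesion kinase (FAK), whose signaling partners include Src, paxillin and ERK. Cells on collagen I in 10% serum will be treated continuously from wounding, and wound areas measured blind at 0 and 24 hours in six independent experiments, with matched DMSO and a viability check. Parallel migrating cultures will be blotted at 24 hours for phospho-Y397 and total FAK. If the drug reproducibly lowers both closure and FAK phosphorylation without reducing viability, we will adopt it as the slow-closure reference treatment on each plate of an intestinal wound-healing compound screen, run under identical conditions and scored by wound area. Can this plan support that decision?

Your decision requires a treatment that reliably leaves a larger wound at 24 hours under the conditions of the screen, so the possible weaknesses matter only if they threaten that role.

In 10% serum, Caco-2 cells will divide as well as migrate, and the inhibitor could slow closure through either process. That would complicate a claim about migration, but your screen scores wound area under identical conditions, so both contributions legitimately count. Similarly, 10 µM PF-573228 may affect targets other than FAK, and lower phospho-Y397 would not prove that FAK inhibition causes the slowing. A reference treatment can do its job without that proof, and measuring Src, paxillin or ERK would not alter your choice.

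Toxicity would matter more, since a wound that stays open because cells are dying makes a poor example of slow closure. Your viability check addresses this, while matched DMSO accounts for the solvent. The drug might also lose effect through serum binding or decay, but you measure closure and phosphorylation after the full exposure in the same medium, so an inadequate effect would show up before adoption. Y397 is FAK's autophosphorylation site, making it the appropriate readout, and total FAK distinguishes reduced phosphorylation from loss of protein.

The remaining question is whether the difference will be visible and repeatable. Vehicle wounds might close too little to separate from treated wounds, or both might close completely by 24 hours. Either outcome would fail your criterion, so neither would lead you to adopt an unsuitable reference. The baseline images account for starting wound size, blinding protects the scoring, and six independent experiments will show how large the effect is relative to variation between runs. Because the screen uses the same conditions and endpoint, that performance should carry over.

Yes, the plan can support your decision. Run it as written, and adopt PF-573228 as the slow-closure reference if it meets your stated criteria.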